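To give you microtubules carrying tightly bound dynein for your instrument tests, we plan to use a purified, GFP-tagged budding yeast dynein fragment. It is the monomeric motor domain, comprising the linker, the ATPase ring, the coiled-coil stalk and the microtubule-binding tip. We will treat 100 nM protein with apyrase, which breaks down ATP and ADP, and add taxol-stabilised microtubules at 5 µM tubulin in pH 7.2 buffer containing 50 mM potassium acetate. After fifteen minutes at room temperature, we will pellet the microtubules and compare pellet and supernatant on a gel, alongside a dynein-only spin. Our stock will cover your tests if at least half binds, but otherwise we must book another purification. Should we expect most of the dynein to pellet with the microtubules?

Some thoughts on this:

Dynein's grip on microtubules depends on its nucleotide state. ATP binding at the main ATPase site weakens it, whereas the ADP-bound and nucleotide-free motors bind tightly. Apyrase converts ATP and ADP to AMP, so it takes your protein into a strongly bound state, and a little remaining ADP would do no harm.

A monomer lacks a second head to hold it on, but your fragment retains the ring, stalk and tip needed for tight binding, and dissociation constants in this state are typically around a micromolar or below. With 5 µM tubulin and 100 nM motor, sites are in fiftyfold excess, so the bound fraction is approximately the tubulin concentration divided by itself plus the dissociation constant. A constant of 1 µM gives 83 percent bound, and 0.2 µM gives 96 percent. Affinity would have to weaken to about 5 µM before you fell to half. Salt can weaken this largely electrostatic interaction, but 50 mM potassium acetate at pH 7.2 is mild, and fifteen minutes is ample for equilibration.

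Loss of polymer would reduce the available sites, although taxol-stabilised microtubules hold up well at room temperature. Even if only half the tubulin were polymerised, a 1 µM constant would still give about 70 percent binding, and the tubulin bands would show you what had happened.

The pellet band could also overstate binding if dynein aggregated and sedimented independently. A soluble motor domain sediments far more slowly than a microtubule, and your dynein-only spin measures that background directly. The fragment is also several times larger than tubulin or apyrase, so neither will obscure its band when you compare the two fractions.

You should expect most of the dynein to pellet with the microtubules, probably around four-fifths or more. I am quite confident it will pass your halfway mark, so proceed as planned with the stock you have.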